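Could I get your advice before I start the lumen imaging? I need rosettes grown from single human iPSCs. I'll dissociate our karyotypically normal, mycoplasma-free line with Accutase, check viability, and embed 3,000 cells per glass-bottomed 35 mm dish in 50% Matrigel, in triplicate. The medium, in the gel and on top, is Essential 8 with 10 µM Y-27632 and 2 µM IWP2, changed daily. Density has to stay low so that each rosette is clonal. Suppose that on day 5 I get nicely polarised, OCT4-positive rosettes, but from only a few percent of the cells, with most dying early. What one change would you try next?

The pattern you describe would tell you quite a lot. If the survivors polarise and keep OCT4, your matrix and medium can support the structure you want, and the bottleneck is getting an isolated cell through its first divisions. Plating more cells would probably help, but at the cost of clonality, so I would leave that alone.

Dissociation injury is an obvious candidate, and a viability stain will miss cells already committed to dying. However, Accutase is gentle, and you already have the usual dose of Y-27632 in both gel and overlay, so I would expect little from adding more. IWP2 deserves a thought because it blocks secretion of the cells' own Wnts. Primed human pluripotent cells generally tolerate that well, though, and removing it could let in differentiation without improving survival. As for the gel, 50% Matrigel supplies plenty of laminin, and a softer mix would make it easier for cells to sink and spread on the glass.

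That leaves Essential 8 itself. It is a deliberately minimal medium with no albumin, which works well for colonies whose cells support one another. Your 3,000 scattered cells can barely condition a 35 mm dish, and each daily change removes what little they contribute. Albumin carries lipids, binds harmful trace contaminants and buffers oxidative stress, all of which matter more to a lone, freshly dissociated cell. ROCK inhibition prevents the death driven by excess contractility, but does not replace that protection, and you cannot count on Matrigel to provide it.

I would swap Essential 8 for an albumin-rich medium, specifically mTeSR1, both in the gel and on top, keeping the density and both inhibitors the same. I think an improvement is more likely than not, although results with albumin differ between labs and the size of any gain will depend on your line. Split one cell suspension between the two media and compare day 5 rosettes per cell seeded, so that a good dissociation isn't mistaken for a better medium.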